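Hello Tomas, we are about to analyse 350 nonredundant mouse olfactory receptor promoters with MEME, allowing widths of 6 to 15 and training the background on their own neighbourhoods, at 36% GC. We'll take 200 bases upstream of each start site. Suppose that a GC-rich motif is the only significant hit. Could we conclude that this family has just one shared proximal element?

A negative result often raises fears that long windows have diluted the signal, but yours are suitably short. What limits your conclusion is that the detector is unequally sensitive to different answers. A method that looks for surprise is least able to see whatever its reference already treats as common, so its silence says little about such things.

Your reference treats runs of A and T as common. A GC-rich element will be conspicuous, while short, modestly enriched AT-rich elements will fall below the significance needed in an open-ended search. You would get the result you describe even with functional homeodomain sites present, and would wrongly write them out of your model.

So no, you couldn't. The matched background misses these sites, and one made from all mouse promoters recovers them. Search with each, pool what they find, and scan with known homeodomain matrices as well. Because the broader background can also admit mere compositional artifacts, ask three separate questions of each candidate, with correction for multiple motifs. Does it outnumber its matches in dinucleotide-preserving shuffles? Is it commoner near the start site than in an equal window just upstream? Are its bases better conserved than the rest of the promoter? Give priority to those with three yeses.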